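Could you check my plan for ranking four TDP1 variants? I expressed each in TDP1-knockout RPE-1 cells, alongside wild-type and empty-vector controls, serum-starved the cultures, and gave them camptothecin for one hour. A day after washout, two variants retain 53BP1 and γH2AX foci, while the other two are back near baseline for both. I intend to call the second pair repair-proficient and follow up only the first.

Keep all four. Both markers share a signaling pathway and can fade in one genotype while breaks persist, so an apparently recovered variant could be your worst.

Run neutral comets on all six lines before treatment, at washout, and after 24 serum-free hours. Use a dose giving clear, unsaturated tails, and score foci in parallel. In at least three independent experiments, subtract the vehicle mean tail moment from the treated mean. Rank by the 24-hour excess, leaving indistinguishable lines tied. Wherever tails outlast foci, confirm the breaks by premature chromosome condensation.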